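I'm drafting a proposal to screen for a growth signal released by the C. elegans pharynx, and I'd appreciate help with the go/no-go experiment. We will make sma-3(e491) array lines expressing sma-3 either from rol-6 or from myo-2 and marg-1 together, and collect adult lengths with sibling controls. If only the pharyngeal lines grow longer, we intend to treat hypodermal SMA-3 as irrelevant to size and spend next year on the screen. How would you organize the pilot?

A rol-6p::sma-3 array can fail to restore length in e491 even though the construct is able to contribute. Combined with your two pharyngeal constructs, it gives better rescue than the pair and matches the native promoter. Your proposed rule could therefore commit a year to a false premise. I would organize the pilot this way.

1. Make elt-3p::gfp::sma-3 (pCS223) your opening hypodermal test. It partly rescues wk30, typically adding about a fifth to length, so look for something similar in e491 and confirm it there.

2. Add the group that your design most needs: rol-6p::sma-3, myo-2p::sma-3 and marg-1p::sma-3 injected together. Its control is the pharyngeal pair at unchanged concentrations. Skip any higher-dose series of rol-6 alone, which does not help.

3. Include native-promoter sma-3 to show what full rescue looks like. Keep rescue constructs within 5–50 ng/μL.

4. Verify the drivers at your own bench, as labs disagree on how well they perform. In a null background, express a single cassette from rol-6, elt-3 and the native promoter at the same dose with the same marker. Otherwise, any advantage of pCS223 could come from its different cassette.

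5. Establish several healthy lines per group. Measure carriers and siblings at 20°C, 96 and 120 hours after egg laying, so that slow development isn't mistaken for small final size.

6. Read the native control first, and repair the cassette or array if it fails. Then keep rol-6 if it rescues, or adopt elt-3 if only that hypodermal driver does.

Be careful about citing a successful triple mix as evidence for your signal. Sharing an array might merely increase expression, and it remains unclear whether rol-6 falls short through its molting rhythm or its overall output.

If either hypodermal driver rescues, or the triple outperforms the pair, rewrite the proposal to include hypodermal SMA-3 before launching the screen.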